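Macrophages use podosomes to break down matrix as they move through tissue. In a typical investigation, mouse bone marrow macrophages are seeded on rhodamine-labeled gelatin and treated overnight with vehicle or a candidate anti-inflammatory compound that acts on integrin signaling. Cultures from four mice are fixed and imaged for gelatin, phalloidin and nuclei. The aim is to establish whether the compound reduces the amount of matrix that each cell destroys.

Identify any mechanically torn gelatin and score it separately before applying a threshold. A compound that alters adhesion or contraction may make cells rip a film that withstands vehicle-treated cells. Simple thresholding credits those holes to proteases, so an effective inhibitor can appear useless or even stimulatory. Where digestion is sparse, one rip can double a field's apparent value.

Begin with unprocessed gelatin and phalloidin images from every treatment. Fix your criteria, then classify gaps with the labels hidden. Suspect a rip when a crisp edge adjoins bright, crumpled gelatin, especially beside a cell with prominent actin bundles. Digested spots generally lack bright borders and often lie near actin puncta. Do not assume that an unoccupied gap is the trail of a digesting cell.

Next, trace the rips and folds and omit them from both background estimation and the degradation mask. Size alone cannot identify them, because digested spots coalesce. Select a common threshold using intact film and unmistakable digestion, and calculate for each coverslip:

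Degradation per cell = degraded area in scorable regions ÷ nuclei in those regions.

Also give the percentage of cells with actin puncta over digested spots, which need not change when area does. Cortactin or Tks5 staining helps confirm that the puncta are podosomes. State the torn area and the share of cells omitted for each treatment. Since these may be the strongest responders, analyze the independent cultures both with and without exclusion. Where the two kinds of gap cannot be distinguished, report the treatment as unquantifiable.

These criteria rest on appearance and reasoning, and they have not been validated. Test them in your macrophages with a broad metalloprotease inhibitor such as GM6001, under which digestion should mostly fade and rips should remain. Widespread ripping calls for a pilot with less incubation time or more crosslinking across all treatments. When every treatment leaves the film free of folds and rips, threshold as usual.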